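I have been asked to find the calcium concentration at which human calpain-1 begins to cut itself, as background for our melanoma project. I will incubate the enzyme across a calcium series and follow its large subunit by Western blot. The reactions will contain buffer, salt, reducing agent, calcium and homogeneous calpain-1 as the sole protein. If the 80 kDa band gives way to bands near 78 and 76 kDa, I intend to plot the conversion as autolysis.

My reading depends on who could be doing the cutting. In melanoma cells overexpressing the calpain-3 variant hMp84, an active-site mutant gives much the same fragments as wild type, so smaller bands there do not prove autolysis. Other proteases are probably responsible, and they could act in the cells or during extraction.

Neither route exists in my reactions. Calpain-1 is the sole protein, and I will not be lysing anything. If adding calcium converts it to shorter forms, calpain-1 has done the cutting. I can run the ordinary titration.

1. I will prepare a series from no free calcium through the micromolar range to about 1 mM, allowing for any chelator in the enzyme stock.
2. I will put the same amount of enzyme in each tube and keep pH, temperature and incubation time constant, since the extent of conversion depends on these as well as on calcium.
3. I will stagger the starts so that every reaction gets the same time, then stop each with SDS sample buffer and heat.
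4. I will load equal volumes on a gel run long enough to separate 80, 78 and 76 kDa.
5. I will probe with an antibody against an internal part of the large subunit, because processing trims its amino terminus and I need to see all three forms.
6. From an unsaturated image, I will calculate the fraction converted as the sum of the 78 and 76 kDa signals divided by the sum of all three.
7. I will plot that fraction against free calcium on a logarithmic axis and fit the curve.

I will label the vertical axis "fraction autolyzed" and give the group the calcium concentration at which conversion first rises above baseline, together with the half-maximal concentration and the incubation conditions.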